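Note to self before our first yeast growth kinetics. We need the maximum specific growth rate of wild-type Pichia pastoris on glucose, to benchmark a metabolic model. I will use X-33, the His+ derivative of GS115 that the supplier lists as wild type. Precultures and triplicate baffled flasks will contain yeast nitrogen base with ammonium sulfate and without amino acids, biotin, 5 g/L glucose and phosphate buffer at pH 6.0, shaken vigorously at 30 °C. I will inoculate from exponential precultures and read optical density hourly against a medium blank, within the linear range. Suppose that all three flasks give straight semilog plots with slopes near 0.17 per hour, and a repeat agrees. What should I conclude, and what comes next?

A slope of 0.17 per hour, assuming natural logarithms, means a doubling about every four hours. From general familiarity with Pichia, I would expect nearer 0.25 to 0.3 on minimal glucose, so let's see whether something could be holding it back reproducibly.

Oxygen shortage or acidification should worsen as cells accumulate and bend the plots, and you have modest sugar, baffles and buffer. Lag is unlikely with exponential precultures in the same medium. Glucose at 5 g/L should saturate uptake, biotin is supplied, and the readings are blanked and linear. I believe the number for this strain in this medium.

That leaves the step from X-33 to wild type. The supplier's label serves protein expression, where it means that the strain grows without histidine and uses methanol normally. Your benchmark needs it to mean that growth capacity is unaltered. I know as background that GS115 came from chemical mutagenesis, and restoring histidine prototrophy would not undo mutations elsewhere. Nor does selection for His+ colonies prove that histidine synthesis is fully restored. A partly effective pathway could make colonies while limiting growth in your medium, which has no amino acids.

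Either inherited defect would produce perfectly straight plots and agreeing repeats, because every flask shares it. I have not shown that one exists, but the pedigree and the lowish rate make it a real risk. Tuning the model to 0.17 could then bury a strain defect in its uptake or maintenance parameters.

More X-33 repeats cannot settle this, whereas its unmutagenized ancestor, NRRL Y-11430, also held as CBS 7435, can. I would moderately favour the ancestor growing faster. If histidine closes that gap, incomplete restoration is the likely cause, and if the gap persists, other mutations are. If the strains match, 0.17 stands for these conditions.

So record 0.17 per hour as the rate of X-33 and hold off calling it the wild-type maximum. Next, grow it beside the ancestor in the same medium, each with and without histidine, and benchmark the model against the unsupplemented ancestor.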